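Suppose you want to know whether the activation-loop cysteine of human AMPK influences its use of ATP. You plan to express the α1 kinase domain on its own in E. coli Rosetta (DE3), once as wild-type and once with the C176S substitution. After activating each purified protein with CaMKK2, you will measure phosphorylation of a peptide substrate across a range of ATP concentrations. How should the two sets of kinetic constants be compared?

Comparing these variants needs extra care when they are made as complete α1β1γ1 complexes in this host. Wild-type then emerges with roughly 60% of its β1-Ser108 phosphorylated, while C176S has none detectable. Because that phosphate stabilises the drug-binding pocket, a functional mutant can be expected to respond poorly to A-769662 or salicylate alone, and phosphorylation must be matched before drug responses are compared.

The proteins in this example are isolated α kinase domains. Ser108 belongs to the β subunit, so neither preparation contains it and there is nothing to match at that site.

The ordinary kinetic procedure therefore applies. Activate both domains under the same conditions, and confirm comparable Thr172 phosphorylation as you would for any activated kinase. Hold the peptide concentration constant, measure initial rates at each ATP concentration, and subtract a blank lacking the kinase domain. Fit v = Vmax[ATP]/(Km + [ATP]) to each series, and divide Vmax by enzyme concentration to obtain the apparent turnover number. Compare the fitted constants directly, and attribute a reproducible difference to the substitution.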